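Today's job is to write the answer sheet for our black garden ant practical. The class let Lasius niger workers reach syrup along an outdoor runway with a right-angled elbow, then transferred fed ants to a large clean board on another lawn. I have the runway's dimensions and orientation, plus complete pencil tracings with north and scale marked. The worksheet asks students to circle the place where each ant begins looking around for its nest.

What would justify a circle? The elbow bothers me. Some trail-following ants take up their route's next bearing on ground with no pheromone or familiar view, so circling the first kink could mislabel an ant that is still retracing. I can't assume Lasius does this, because the evidence is from one desert species. I'll test the pooled tracings before writing the answer.

I'll tick off turns sharper than 60° that carry on for 20 cm or longer, and put the protractor at the start of each resulting section. For n ants, r = √[(Σcos θ)² + (Σsin θ)²]/n, where θ is the heading, and Z = nr². Roughly, Z over 3 means that section is directed.

If the second sections are directed, I'll ask whether their 95% confidence interval fits the elbow-to-nest bearing, and check the alternatives: the outer leg, the release mark, and the imagined elbow and nest. Turning at half the expected distance won't disqualify anyone.

The circle goes where headings stop agreeing across ants. Any tracing that ends at the turn gets "reorientation, function unknown".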